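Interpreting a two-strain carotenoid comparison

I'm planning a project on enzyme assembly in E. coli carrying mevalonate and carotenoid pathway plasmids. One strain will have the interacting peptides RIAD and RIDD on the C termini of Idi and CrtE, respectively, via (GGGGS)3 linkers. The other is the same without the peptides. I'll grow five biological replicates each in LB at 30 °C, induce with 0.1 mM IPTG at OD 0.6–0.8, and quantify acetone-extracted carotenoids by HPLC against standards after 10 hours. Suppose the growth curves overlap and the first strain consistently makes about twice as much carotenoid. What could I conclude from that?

RIAD binds a dimer of RIDD, so the tags should bring Idi, which interconverts IPP and DMAPP, together with CrtE, which consumes them. With overlapping growth curves and five consistent replicates, you could conclude that tagging this pair roughly doubles carotenoid production per cell at 10 hours under your conditions. Extra biomass would not explain it.

That supports the idea that assembly improves flux into the carotenoid pathway, although yield alone does not demonstrate substrate channelling. Tags can also alter an enzyme's abundance or activity, so to attribute the gain specifically to binding, include a strain with a nonbinding RIAD variant. At similar enzyme levels, it should lose the advantage.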